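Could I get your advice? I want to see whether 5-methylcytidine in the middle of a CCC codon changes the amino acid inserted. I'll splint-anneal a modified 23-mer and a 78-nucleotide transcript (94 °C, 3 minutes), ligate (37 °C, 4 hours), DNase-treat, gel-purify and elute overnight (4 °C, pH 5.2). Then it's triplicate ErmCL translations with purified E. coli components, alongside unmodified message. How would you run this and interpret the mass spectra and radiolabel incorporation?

The middle position catches my eye, because deamination turns 5-methylcytidine into 5-methyluridine, and CCC would then read as CUC, a leucine codon. Could your handling make enough to mimic recoding? The harshest step is 94 °C, where the rate is very roughly one in a million per second, so three minutes converts around 0.02%. Four hours at 37 °C and a cold, mildly acidic night add less still. That is far below the percent or so you would comfortably quantify by ordinary peptide mass spectrometry, so I'd keep the protocol as it is.

Make the unmodified message by the same ligation and purification, translate equal amounts side by side, and include a no-RNA reaction. Run radiolabelled reactions for the gels and parallel unlabelled ones for LC-MS/MS.

With sulphur-35 methionine, the full-length band tells you how much peptide was made. A weaker band means less efficient translation, and a discrete shorter one suggests stalling, but neither identifies the inserted amino acid.

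For that, search the spectra allowing any residue at the test position, and require fragment ions on both sides of it. Proline to leucine or isoleucine adds 16.031 Da, which high resolution and fragmentation will separate from methionine oxidation at 15.995 Da. Leucine and isoleucine have the same mass, so report them together unless synthetic standards separate them by retention time. Express each variant as a fraction of the total peptide, treating peak-area ratios as approximate until calibrated.

If a substitution appears at the percent level in all three modified reactions, clearly above the unmodified background, I'd read it as altered decoding caused by the methyl group. If you find only proline, the codon keeps its meaning down to your detection limit, even if the yield falls.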